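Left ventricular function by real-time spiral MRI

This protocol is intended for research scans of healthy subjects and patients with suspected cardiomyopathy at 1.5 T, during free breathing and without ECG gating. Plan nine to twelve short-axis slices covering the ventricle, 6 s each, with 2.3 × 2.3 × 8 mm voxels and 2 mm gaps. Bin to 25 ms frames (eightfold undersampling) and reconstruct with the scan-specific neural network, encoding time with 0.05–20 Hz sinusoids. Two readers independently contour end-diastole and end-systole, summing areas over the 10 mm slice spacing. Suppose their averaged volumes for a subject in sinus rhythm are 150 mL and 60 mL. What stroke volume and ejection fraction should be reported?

Your volumes come from the blood–myocardium boundary in reconstructed images, so the main question is whether the reconstruction preserves the extremes of contraction. With eightfold undersampling, a network could smooth motion, enlarging the apparent end-systolic cavity and lowering the ejection fraction, and both readers would inherit that error. However, 25 ms frames and encoding up to 20 Hz comfortably cover ventricular volume changes, which lie mostly in the first few harmonics of a heartbeat near 1 Hz. Volume also changes little around end-systole. The encoding range does not guarantee that resolution, but lowering the ejection fraction by five points would take a 7.5 mL error in end-systolic volume, and nothing here suggests that much blurring.

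Free breathing without gating means that slices come from different beats and respiratory positions. In sinus rhythm, though, 6 s gives roughly six to eight similar beats per slice and usually at least one breath, enough to select end-diastole and end-systole at a consistent respiratory phase. I would expect a residual error of roughly a few millilitres, comparable to ordinary contouring uncertainty.

The 2 mm gaps do not lose volume, because summing areas over the 10 mm spacing already accounts for them. No further correction is needed.

Report a stroke volume of 90 mL, from 150 minus 60, and an ejection fraction of 60%, from 90 divided by 150. That ejection fraction is within the normal range.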